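Reporter flow cytometry is meant to count cells that have switched on a green fluorescent protein. The inhibitor trans-Ned 19, however, can shine into the same detector. Treated cells with no reporter then cross a threshold set on untreated ones, giving a reproducible but false increase.

Fluorescence from frozen leaves is used to estimate energy transfer from photosystem II to photosystem I. The first has a long emission tail that runs beneath the second's band, so the transfer is overestimated. In both cases, a channel named after one source collects from two.

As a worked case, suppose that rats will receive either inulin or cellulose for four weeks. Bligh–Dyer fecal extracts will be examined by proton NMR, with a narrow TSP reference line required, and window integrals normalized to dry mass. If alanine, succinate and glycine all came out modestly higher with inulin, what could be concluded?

Each window is also a channel named after one source, and will collect from any other. Broad resonances can underlie it as the tail underlies the leaf's band, while diet, like the inhibitor, may change that contribution in one group. All three increases could thus arise without any metabolite changing. Unlike reporter-negative cells, though, metabolite-free feces are not available as a control.

The result would be unresolved, because these extracts can retain variable background at 1–5 ppm even when every line looks sharp. Normalization cannot remove the added area. Pass matched fecal-water aliquots from both groups through well-rinsed 3 kDa filters. In each unfiltered spectrum, subtract from every point the lowest value within 175 Hz either side, then re-zero on a signal-free region. Try several widths, and apply to both groups the one that best matches the filtered baselines. Accept only increases that survive nearby widths and also appear in the filtrates.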